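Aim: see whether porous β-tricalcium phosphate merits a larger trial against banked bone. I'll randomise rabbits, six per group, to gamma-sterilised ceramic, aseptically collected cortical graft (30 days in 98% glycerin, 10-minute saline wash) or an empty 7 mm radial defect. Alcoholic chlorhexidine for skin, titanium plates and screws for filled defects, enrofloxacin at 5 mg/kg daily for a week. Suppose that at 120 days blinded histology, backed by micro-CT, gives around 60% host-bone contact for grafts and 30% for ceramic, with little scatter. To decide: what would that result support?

If this comparison misled you, one step your empty defects couldn't check would be contamination of an implant. Glycerin doesn't reliably kill spores, and a week of enrofloxacin wouldn't clear fungi or an established biofilm. But the graft is the less certainly sterile material, so contamination there would shrink its advantage. To create your gap, infection would have to affect nearly all the gamma-sterilised ceramics while sparing grafts given the same surgery and hardware. That is unlikely with so little scatter, and infection severe enough to halve contact should show as inflammation or osteolysis at 120 days.

I'd also consider whether resorption makes the ceramic look worse, since β-tricalcium phosphate is meant to disappear. That would matter if it had largely been replaced by bridging bone, but your sections and micro-CT would make this obvious. Partial resorption alone wouldn't explain poor contact along the remaining material.

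I would take the result as support for better integration of banked cortical bone in this model, with about twice the host contact at 120 days. It wouldn't establish mechanical strength or condemn every formulation, but it argues for improving this ceramic before paying for a larger trial aimed at matching the graft.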